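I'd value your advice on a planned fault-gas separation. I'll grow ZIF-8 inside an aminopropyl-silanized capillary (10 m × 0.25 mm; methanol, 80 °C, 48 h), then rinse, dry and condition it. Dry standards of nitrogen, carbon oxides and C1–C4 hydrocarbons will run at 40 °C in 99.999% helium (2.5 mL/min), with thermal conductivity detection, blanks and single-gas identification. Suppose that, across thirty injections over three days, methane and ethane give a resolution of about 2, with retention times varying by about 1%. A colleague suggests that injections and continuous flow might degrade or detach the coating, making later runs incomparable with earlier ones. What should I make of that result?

The comparison is between early and late injections of the same dry standards, at the same temperature and flow. The main thing that could differ is the coating, so the question is whether its deterioration could hide behind steady results.

Loss of ZIF-8 would reduce retention and bring ethane closer to methane, while a disrupted layer would tend to broaden or tail the peaks. There is little here to cause either. Dry helium at 40 °C is very mild for this framework, the dry analytes adsorb reversibly, and attack by carbon dioxide generally needs moisture. Growth on the aminopropyl surface helps anchor the crystals, and rinsing and conditioning should already have removed most loose material.

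Raw retention time could nevertheless understate a change, because it includes transit time that is independent of the coating. The column holds about 0.5 mL, giving a hold-up time of roughly 12 seconds, and weakly retained methane mostly reports the flow. Ethane is the more useful indicator. For an illustrative retention factor of 0.5, a 1% change in its retention time corresponds to a 3% change in retention factor. Even at 0.2, it corresponds to only 6%. Concealing substantial loss would require a coincidental fall in flow, and that would delay methane while the gap between the peaks narrowed. Resolution would have to drop by about a quarter, from 2 to 1.5, before baseline separation was threatened.

The result therefore supports repeatable baseline separation of methane and ethane, with early and late runs comparable across these thirty injections and three days. The colleague's mechanism is possible in principle, but the data show no meaningful degradation or detachment. Plotting the methane–ethane gap and peak widths against injection number would document this from the existing runs. Lifetime over months, or with moist, oil-derived samples, remains a separate question.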